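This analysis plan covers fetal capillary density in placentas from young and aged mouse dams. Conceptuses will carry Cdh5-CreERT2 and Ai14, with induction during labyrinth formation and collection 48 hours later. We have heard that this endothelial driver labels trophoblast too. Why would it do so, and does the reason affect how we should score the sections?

Rationale. An E10.5 pulse labels invasive trophoblast, sinusoidal giant cells and syncytiotrophoblast layer I by E12.5, while sparing layer II. Invasive trophoblast expresses Cdh5. The labeled labyrinth cells may express it as well, or the transgene may be active in them or their precursors independently of the native gene. Our scoring will be the same under either explanation, because red linings around maternal blood spaces would inflate a capillary count based on tdTomato.

Identification. Sections from both age groups will be co-stained for tdTomato, MCT1 (1:200) and Endomucin (rat antibody, 1:100). Induced Cre-negative littermates will establish the level of background and reporter leak. Cre-dependent signal in cells that have MCT1 and lack Endomucin will be recorded as trophoblast labeling, without assigning it a mechanism. Where the syncytial layers need separating, we will pair MCT1 with MCT4 (1:200) and use confocal imaging.

Outcome. Capillary density will be the number of Endomucin-lined profiles divided by labyrinth area, and endothelial labeling will be scored within those profiles.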